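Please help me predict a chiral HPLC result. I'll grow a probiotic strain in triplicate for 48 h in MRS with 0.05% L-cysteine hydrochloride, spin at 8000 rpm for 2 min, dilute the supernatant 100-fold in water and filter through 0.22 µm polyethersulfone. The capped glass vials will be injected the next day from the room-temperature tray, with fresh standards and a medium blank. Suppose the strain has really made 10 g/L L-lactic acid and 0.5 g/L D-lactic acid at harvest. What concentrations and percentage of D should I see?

If this run gave a wrong answer despite good standards and a clean blank, the overnight wait would be the first place to look. Fresh standards haven't shared it, and the blank contains no bacterial cells or enzymes, so neither would reveal lactate being made, consumed or racemised in the vial.

For that to happen, something active has to get there. Your short spin may leave some cells, but the 0.22 µm filter removes them. Free enzymes could pass, but lactate dehydrogenases and racemase are intracellular, and any released by lysis are diluted 100-fold, along with their cofactors. Converting just 1% of the L isomer would raise D from 5 to 6 µg/mL, so the minor peak is sensitive, but even that is unlikely with so little enzyme. Chemical racemisation is negligible overnight in mildly acidic water at room temperature. A contaminant would have to grow from a stray inoculum to substantial numbers to consume much lactate, which is also unlikely in clean, capped vials. The caps limit evaporation, and polyethersulfone binds very little lactate.

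The other thing a blank cannot show is the small D peak being affected by an L peak twenty times larger. With baseline separation this is minor, and a standard mixed at 20:1 would confirm the integration. MRS can contribute some lactate of its own, but your medium blank covers that.

You should see about 100 µg/mL L-lactic acid and 5 µg/mL D-lactic acid in the vials after blank subtraction, corresponding to 10 g/L and 0.5 g/L in the culture. D will be 0.5 divided by 10.5, or about 4.8% of the total, and injecting the next day should not materially change those values.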